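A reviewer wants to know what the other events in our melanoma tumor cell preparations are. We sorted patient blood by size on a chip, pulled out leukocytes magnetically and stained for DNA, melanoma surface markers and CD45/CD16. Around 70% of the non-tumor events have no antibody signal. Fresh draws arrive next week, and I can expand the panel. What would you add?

Most people would add glycophorin A, expecting erythroblasts. That could leave half your background unexplained, because bare nuclei, which lack surface antigens, can be far more numerous.

Add fluorescent concanavalin A to label their envelopes, alongside glycophorin A and CD41. Titrate it to separate isolated nuclei from intact cells. Score DNA-positive, lectin-positive events negative for every antibody as bare nuclei, checking for missing cytoplasm in brightfield. Together with leukocytes, erythroblasts and megakaryocytes, they can explain over 90% of background. Evidence for these proportions is sparse, so give the reviewer your own counts.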